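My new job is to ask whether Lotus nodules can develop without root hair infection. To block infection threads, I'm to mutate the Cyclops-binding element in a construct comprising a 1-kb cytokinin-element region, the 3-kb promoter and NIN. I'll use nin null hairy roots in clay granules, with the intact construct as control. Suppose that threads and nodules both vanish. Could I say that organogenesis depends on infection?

That inference assumes that my mutation hits one process only, and I'm making it in a stripped-down regulatory region. Where sequence is only just sufficient, a single change can bring down several outputs, maybe because backup binding sites or favourable spacing have been cut away.

So the missing nodules could reflect my 1-kb enhancer's dependence on the element. I'd be reporting a limitation of the plasmid as a rule of development.

In fact, with about 5 kb of enhancer, the same mutation removes root hair threads and leaves nodule formation. I'll put both promoters behind the 472-bp core plus roughly 2.4 kb upstream and 2.2 kb downstream. Then I'll inoculate with fluorescent bacteria and count total and infected nodules separately, checking by sectioning. The uninfected ones are what will answer my question.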